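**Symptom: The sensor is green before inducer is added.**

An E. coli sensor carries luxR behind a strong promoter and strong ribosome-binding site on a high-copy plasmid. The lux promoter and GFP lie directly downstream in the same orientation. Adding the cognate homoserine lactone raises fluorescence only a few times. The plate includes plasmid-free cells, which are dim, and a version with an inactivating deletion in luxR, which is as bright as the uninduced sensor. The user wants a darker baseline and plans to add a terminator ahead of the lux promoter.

**Diagnosis.** A heavily expressed LuxR-type activator can cause leak by activating transcription without ligand. When that is the cause, removing the activator removes the glow, and much weaker activator translation is the remedy. Here the deletion construct is just as bright as the uninduced sensor. The background therefore does not depend on LuxR, and weakening its ribosome-binding site would leave the source untouched. Readthrough from upstream and basal activity of the reporter promoter are the likely causes.

**Action.** Go ahead with the terminator.

1. Insert a strong double terminator between the luxR cassette and the lux promoter, leaving both ribosome-binding sites unchanged.
2. Grow the old and new constructs together, with and without inducer, and compare fluorescence per optical density after correcting for medium and autofluorescence.
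3. If baseline falls, readthrough was contributing. If it stays high, try a reporter promoter with lower basal activity and check for unintended promoters ahead of GFP.
4. Repeat the full dose response to confirm that the repaired sensor still gives enough signal at your working concentration.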